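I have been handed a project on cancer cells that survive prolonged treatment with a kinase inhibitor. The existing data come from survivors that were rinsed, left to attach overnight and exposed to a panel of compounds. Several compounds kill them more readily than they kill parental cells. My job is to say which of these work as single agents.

Calling something a single agent assumes that the kinase was active again, yet all I know is that the medium was changed. Suppression can outlast rinsing, as it can with alectinib. If that happened here, every hit was effectively tested in a combination. The evidence is too narrow to predict other inhibitors, so I will measure this one.

I will copy the original handling and sample on days 0, 1, 3, 7 and 15, adding the dosing and readout times. I need the target's own phospho/total ratio, since other receptors can revive downstream signals. To express recovery, I will subtract the on-drug ratio from each sample's ratio and divide by the parental ratio minus the on-drug ratio.

Could I just wait a month? By then I might have no tolerant cells left. I will instead retest the hits at the first recovered time point, with and without the original inhibitor, and confirm tolerance alongside. Killing without the inhibitor would support independence. Losing both tolerance and sensitivity would settle nothing. Until then, my report will say that the hits work in inhibitor-free medium, with target activity unverified.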